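Dear student,

A sensor engineer would naturally assume that a DNA strand which lowers a device's signal on binding its target will always lower it. But warming can erase or invert that response, probably by reshaping the unbound strand, and different strands respond differently. Test them all at one temperature, and your verdict partly reflects the temperature you picked.

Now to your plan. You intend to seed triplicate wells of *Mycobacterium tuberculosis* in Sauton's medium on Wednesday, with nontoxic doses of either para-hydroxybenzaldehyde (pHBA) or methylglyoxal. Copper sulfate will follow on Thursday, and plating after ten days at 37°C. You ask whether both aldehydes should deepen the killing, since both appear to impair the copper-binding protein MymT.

Read aldehydes for strands and timing for temperature. A common target doesn't guarantee a common response at your chosen setting. As it happens, you should expect extra killing with pHBA, but extra survivors with methylglyoxal, though I can't say how many. You might conclude that methylglyoxal cannot sensitize.

It can, when added with the copper. Timing reverses its effect, and apparently that of pHBA too, which seems protective when added simultaneously. Neither reversal has an established explanation. Please add only the 1.2 mM pHBA on Wednesday, and save the methylglyoxal, freshly diluted, for Thursday's copper addition. Give each schedule untreated and single-agent controls that spend equally long in the medium.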